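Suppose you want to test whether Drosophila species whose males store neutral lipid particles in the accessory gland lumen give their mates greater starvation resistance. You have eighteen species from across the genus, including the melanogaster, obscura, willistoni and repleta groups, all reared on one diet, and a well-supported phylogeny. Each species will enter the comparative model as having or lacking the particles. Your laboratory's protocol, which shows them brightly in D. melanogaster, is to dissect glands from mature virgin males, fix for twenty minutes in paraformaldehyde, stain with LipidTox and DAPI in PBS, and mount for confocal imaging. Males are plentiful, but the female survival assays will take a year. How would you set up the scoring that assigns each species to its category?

Each species will contribute a single yes or no, and with eighteen species a few wrong assignments could create or erase the association. The protocol works in D. melanogaster, but brightness requires that dye reach a hydrophobic compartment. A dark lumen could therefore mean either that there are no particles or that no dye arrived.

False positives seem manageable. Adhering fat body and epithelial droplets will stain, but confocal sections and DAPI should place them outside the lumen. Diffuse fluorescence from secretion should not resemble discrete bright particles. The common diet limits nutritional differences, and using virgins avoids depletion by mating, provided maturity follows each species' own schedule.

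False negatives worry me more. In plain PBS, the dye must cross a muscle sheath, an epithelium and fixed secretion. It is lipophilic, so membranes alone should not stop it, but a thicker wall, lipid-rich cells that soak it up or densely crosslinked contents could leave the lumen unstained. Related species probably share such features, so the artefact would look like an evolutionary pattern. More males would simply reproduce it, and a bright D. melanogaster control would only show that the reagent works.

Stained epithelial droplets would not prove access to the lumen either. Detergent might improve entry, but could extract the lipid I want to find. Cutting the fixed gland exposes the contents directly, while fixation should hold them in place, and it costs only spare males and some days.

I would score every species on glands cut open after fixation and before staining, using about ten males each, coded and read blind, before starting the survival assays. A species would be positive when most males show discrete stained particles within the luminal secretion, away from damaged cells. My one added check would be to accept a negative only when transmitted light shows secretion still present at the exposed face. I cannot say that intact glands would actually mislead, but I am fairly confident this makes absence reliable enough to support a year's work.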